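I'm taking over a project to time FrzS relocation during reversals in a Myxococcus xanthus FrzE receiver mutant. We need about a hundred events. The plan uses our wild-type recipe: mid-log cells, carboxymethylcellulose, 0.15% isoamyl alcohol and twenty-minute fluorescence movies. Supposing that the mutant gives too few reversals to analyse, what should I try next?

My instinct would be to stimulate harder. But I'd be borrowing an input that already saturates the intact system and applying it to one with a restraint removed. Where the response consists of repeated flips, there can be an upper limit to the drive that sustains them. Scarce events might mean that I've overshot.

The receiver normally holds this pathway back, and 0.15% already puts wild type on its plateau. Adding alcohol would keep the mutant in the range where it scarcely reverses. I'd waste sessions on empty movies, and might decide that it can't relocate FrzS at all.

So I'll go down in dose. These mutants reverse more than wild type up to about 0.075%, then nearly cease, probably from an overload of signal, although the molecular explanation is unknown. I'll try 0, 0.03, 0.05, 0.075, 0.1 and 0.15%, with wild type and a kinase null, and collect my hundred events comfortably below our own crossover. Only direction changes with a FrzS pole switch will count.

Before describing the high-dose failure as a signaling defect, I'll also test the receiver mutant with the amplifier FrzZ deleted. A pathway short of signal shouldn't benefit from losing more. If I've overshot, reversals at 0.15% should recover to about the rate of the FrzZ single mutant.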